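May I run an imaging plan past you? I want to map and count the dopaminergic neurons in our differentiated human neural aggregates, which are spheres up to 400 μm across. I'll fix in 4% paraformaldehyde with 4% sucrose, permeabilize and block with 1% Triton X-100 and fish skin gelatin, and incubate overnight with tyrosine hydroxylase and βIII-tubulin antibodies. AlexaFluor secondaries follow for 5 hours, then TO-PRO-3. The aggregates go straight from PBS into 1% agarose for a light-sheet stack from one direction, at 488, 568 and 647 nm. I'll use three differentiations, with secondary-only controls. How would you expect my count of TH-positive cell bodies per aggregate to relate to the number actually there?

An accurate count requires every TH-positive cell body to be both labelled and resolved, including those 200 μm from the nearest surface.

The main difficulty is optical. Aggregates moved from PBS into agarose are uncleared, and Triton treatment does not match their refractive index. In dense, fixed neural tissue, cellular detail typically deteriorates beyond roughly 50–100 μm. Scattering broadens and shadows the sheet on its way in, then blurs the fluorescence on its way out. With a single view, the centre and the regions facing away from the illumination and detection objectives will be poorly resolved. Far-red TO-PRO-3 will fare somewhat better, but visible nuclei do not guarantee that TH-positive bodies can be distinguished from surrounding neurites.

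The affected volume is large. In a 400 μm sphere, the region deeper than 75 μm holds about a quarter of the volume, and one view also loses much of the far-side shell. Half or more of a large aggregate could plausibly be uncountable, although the fraction of neurons missed depends on where they lie.

Antibody penetration could add to the loss. Strong permeabilization helps, but overnight primaries and five-hour secondaries may not saturate the centre, particularly for an abundant target such as βIII-tubulin. Secondary-only controls measure background and cannot reveal either kind of missing signal.

The count will therefore probably fall substantially below the true number, with a greater shortfall in larger aggregates and a map falsely weighted towards the near surface. The remedy is to clear and index-match the aggregates with a method compatible with the dyes and objective, extend the antibody incubations to a few days, and ideally fuse several views. Serial cryosections of sibling aggregates, stained after cutting, would show whether central neurons are being recovered. Without these changes, the count should be reported only for the outer region that is demonstrably resolved.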